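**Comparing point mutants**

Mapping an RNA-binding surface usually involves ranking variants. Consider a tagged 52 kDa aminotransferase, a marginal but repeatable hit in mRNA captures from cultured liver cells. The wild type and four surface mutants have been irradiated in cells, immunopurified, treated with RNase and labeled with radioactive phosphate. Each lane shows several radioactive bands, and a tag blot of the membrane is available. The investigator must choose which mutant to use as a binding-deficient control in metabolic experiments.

Each radioactive band arises from protein joined to an RNA stub that the kinase could reach. In a weak binder, most of that signal may belong to a scarce form running far from the bulk protein. A ranking made at 52 kDa could then reflect little more than noise.

First assign the bands. Superimpose the autoradiograph on a long tag exposure, and retain coincident bands that are absent from untagged cells and labeled only after UV. For every retained species in every variant, tabulate its share of the input and its background-corrected radioactivity divided by its own unsaturated tag signal. This separates mutants that make less of a form from those whose form labels less.

Next, check whether each form accumulates in standing lysate or recedes with protease inhibitors. Small species deserve most suspicion, even when present without UV, since a mutation may merely change cleavage after lysis.

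Prefer a mutant that preserves the relevant form but lowers its ratio. Confirm the defect independently, because lost label can mean poorer labeling, and experience with minor binding forms is limited.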